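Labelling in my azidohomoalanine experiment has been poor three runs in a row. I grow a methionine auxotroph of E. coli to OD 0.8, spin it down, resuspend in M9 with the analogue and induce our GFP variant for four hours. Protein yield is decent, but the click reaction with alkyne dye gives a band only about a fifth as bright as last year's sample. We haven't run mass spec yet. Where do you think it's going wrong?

My best bet is methionine carryover, since you don't mention a wash or starvation step. The synthetase strongly prefers methionine to azidohomoalanine (AHA), so leftovers give decent yield with poor labelling.

Wash the pellet twice in methionine-free M9, then shake for 30 minutes at 37°C with the other 19 amino acids. Add AHA at 50 to 100 mg/l and induce. Make sure no casamino acids or complete supplement have crept in.

There are two other good candidates:

- The click reaction may be weak. Make the ascorbate fresh, try new dye, and remove EDTA, imidazole and Tris by exchanging into phosphate buffer. Start with 0.25 mM copper sulfate, 1.25 mM THPTA and 5 mM ascorbate.
- The azide may have been reduced. DTT and TCEP can destroy it, so leave them out until after the click.

Before growing anything, click equal amounts of last year's protein, if any remains unreacted, and your new protein in the same buffer, normalising to Coomassie. If both are dim, suspect the reagents. If only the new one is, suspect incorporation or reduction. Boil both samples so that folded GFP adds no signal.

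If washing doesn't rescue it, try fresh AHA, confirm that the strain still needs methionine, and get an intact mass. Each substitution lowers it by about 5 Da.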